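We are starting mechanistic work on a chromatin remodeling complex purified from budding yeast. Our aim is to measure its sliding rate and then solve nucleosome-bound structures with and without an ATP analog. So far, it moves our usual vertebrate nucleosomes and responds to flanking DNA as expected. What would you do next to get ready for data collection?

Make nucleosomes from yeast histones before freezing any grids. Vertebrate histones can slow a yeast remodeler by well over tenfold and mask nucleotide-driven movements, and a normal flank response does not exclude this. For INO80, supply yeast H2A, H2B and H3, while H4 may come from Xenopus. The evidence comes from that enzyme alone, so for any other, test substitutions against a small all-yeast batch. Measure single-turnover rates with saturating enzyme, holding DNA, temperature and ATP constant. Then solve both structures on the matched substrate.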